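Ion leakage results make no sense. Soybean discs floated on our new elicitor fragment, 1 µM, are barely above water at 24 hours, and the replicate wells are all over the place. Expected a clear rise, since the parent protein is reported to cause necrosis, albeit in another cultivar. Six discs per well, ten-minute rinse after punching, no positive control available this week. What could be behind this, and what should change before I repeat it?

My best bet is that wound leakage is masking a weak response.

1. Ten minutes is a short rinse. Wash discs for one to two hours, changing the water, then treat in equal volumes. Use a sharp punch and randomise discs across six wells per treatment.

2. Soybean leaves wet poorly, limiting uptake. Vacuum infiltrate the discs, including controls.

3. The fragment may be weak or your cultivar unresponsive. Try 1 and 10 µM, then compare with the parent protein and reported cultivar when available. If only the parent kills and your fragment is a free peptide, try it fused to maltose-binding protein, alongside the carrier alone, since some fragments kill more readily as fusions.

Read at 0, 6, 24 and 48 hours, then boil and express leakage as a percentage of total conductivity. Frozen and thawed discs will check the measurement, though not recognition. Also infiltrate attached leaves, since necrosis there would point to a problem with the disc assay.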